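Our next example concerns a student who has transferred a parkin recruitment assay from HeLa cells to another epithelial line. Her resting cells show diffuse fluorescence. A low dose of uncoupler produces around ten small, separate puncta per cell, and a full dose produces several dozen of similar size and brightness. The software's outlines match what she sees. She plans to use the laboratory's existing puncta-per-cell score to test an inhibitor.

Her plan is sound. Counting becomes misleading when cells pack the recruited protein into one or two large bodies, which an inhibitor can shrink and dim without eliminating. That is when you need total area and punctum-to-cytoplasm intensity as your main readouts.

But notice what her cells do as the stimulus rises. They make more separate puncta, and a partial stimulus gives an intermediate count. Number is tracking recruitment. She should keep her score and compare inhibitor doses with vehicle, with and without uncoupler, across independent plates.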